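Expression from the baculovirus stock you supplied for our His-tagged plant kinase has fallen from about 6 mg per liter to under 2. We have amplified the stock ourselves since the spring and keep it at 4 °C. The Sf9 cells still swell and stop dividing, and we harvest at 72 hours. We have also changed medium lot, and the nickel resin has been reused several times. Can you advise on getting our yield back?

The likeliest cause is that the stock has deteriorated through repeated amplification. Variants that have lost the insert accumulate with passage and still make cells swell and stop dividing, so a normal-looking infection doesn't guarantee expression. Months at 4 °C can also lower the titer.

Go back to the earliest stock you have, or ask us for a replacement. Amplify it at an MOI of 0.1 or less, harvest after three to four days, and stay within passage three. For expression, infect healthy cells at about 2 million per mL with an MOI of 2 to 5, comparing harvests at 48 and 72 hours.

To confirm the cause, first run an anti-His Western on total lysate, soluble fraction and flow-through, ideally beside a sample from a good preparation. A weak total signal points to the virus or medium. Plenty of kinase in the flow-through points to the resin, my second suspect, so strip and recharge it or use new resin. Medium is the least likely, and you can test it with 25 mL cultures comparing current and early virus in two medium lots.

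If no early stock is available, regenerate it from the bacmid, or plaque purify and screen several clones for expression. Once the yield returns, freeze master aliquots at -80 °C and keep working stock dark at 4 °C, replacing it every few months.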